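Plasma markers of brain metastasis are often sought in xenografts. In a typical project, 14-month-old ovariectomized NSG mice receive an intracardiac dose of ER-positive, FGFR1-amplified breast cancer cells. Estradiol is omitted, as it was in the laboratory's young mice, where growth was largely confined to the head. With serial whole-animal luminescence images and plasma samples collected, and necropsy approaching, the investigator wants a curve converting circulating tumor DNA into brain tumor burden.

First establish where the DNA comes from. Aged hosts can support extracranial metastases without estradiol or ovaries, even when young hosts barely do, so most of these animals may be shedding DNA from body tumors. A curve fitted to head signal alone would credit all of it to the brain. Quantify head and body separately, verify involved organs ex vivo, and include both burdens in the model. Lines differ and few have been tested, so let these checks decide. If body disease dominates, the cohort cannot provide a brain-specific calibration.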